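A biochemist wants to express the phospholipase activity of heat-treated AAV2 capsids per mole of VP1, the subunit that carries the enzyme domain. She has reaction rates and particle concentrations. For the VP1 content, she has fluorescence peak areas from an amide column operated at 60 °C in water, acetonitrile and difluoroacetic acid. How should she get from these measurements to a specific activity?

Remeasure the areas with the column near 25 °C, where VP1 and VP2 separate better. The reason follows from how the denominator arises.

A protein's fluorescence area A is approximately proportional to its amount times its tryptophan count W. Hence VP1 copies are n₁ = 60 × (A₁/W₁) / Σ(Aⱼ/Wⱼ). With rate v and molar capsid concentration C, specific activity is v/(Cn₁).

Heat weakens retention on the amide phase and merges the pair. If a net fraction f of VP1's signal is counted as VP2, n₁ shrinks by approximately the factor (1 − f), and activity is inflated by 1/(1 − f). Misplacing a third would overstate activity by half.

Because VP2 gains whatever VP1 loses, their ratio at 60 °C can drop about twofold and their ranking can reverse, while three peaks remain visible. Averaging cannot help, since f recurs in each injection.

The temperature advice rests on sparse evidence, so verify resolution and recovery, and cross-check by intact mass spectrometry. If VP1 cannot be measured separately, quote activity per capsid.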